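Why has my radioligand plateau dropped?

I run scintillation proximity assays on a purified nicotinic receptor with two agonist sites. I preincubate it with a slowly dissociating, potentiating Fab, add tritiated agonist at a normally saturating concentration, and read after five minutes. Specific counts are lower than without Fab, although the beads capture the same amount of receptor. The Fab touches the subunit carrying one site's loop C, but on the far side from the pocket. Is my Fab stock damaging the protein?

Best answer: The protein may be fine. A potentiator favors the agonist-bound shape, so when added first it may close the contacted subunit's empty pocket from a distance and keep agonist out. Predict that this site stays empty while the other fills, costing up to about half your signal.

Repeat with agonist first and Fab second, matching concentrations and time in agonist. Restored counts support exclusion. If both orders give low counts, consider competition or negative cooperativity. Evidence for this mechanism is thin, so let the reversed order decide.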